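# A standard polymorphic-probe list can leave the X chromosome unscreened

When you filter Illumina methylation arrays, it is natural to expect a published polymorphic-probe list to screen the sex chromosomes as thoroughly as the autosomes. But a list can miss them entirely. The Chen 2013 polymorphic list flags no X or Y probes on the 450K, while other lists flag roughly 50 to 180 X probes. Coverage also varies among EPIC lists. Whatever your tissue, you cannot count on an array-wide exclusion rate to predict X losses.

With the definition of a polymorphic probe held constant, Illumina's dbSNP147 list flags nearly four times as many X probes as its dbSNP132 list. Database age is the likely reason for the wider spread too, although differing definitions or omission of the sex chromosomes could contribute.

Whichever reason applies, check your list before using it. Join it to the array manifest and count its entries by chromosome. Treat zero X entries as missing coverage.

Start with a recent annotation, such as Zhou 2017. At minor allele frequencies above 1%, expect roughly 150–180 flagged X probes on the 450K, or 170–250 on EPIC. A similar count need not mean the same probes, and the older Price 2013 list reaches this range while counting variants of any frequency. Whether the ranges carry over to EPIC v2 or references newer than dbSNP147 isn't established.

Even recent lists can miss variants in your samples. For large cohorts or populations underrepresented in SNP databases, consider also screening your own fluorescence intensities for genetic artifacts with UMtools.

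A nearly empty Y count is no reason to reject a polymorphic list, because even recent ones flag fewer than ten Y probes. The usual array-wide approach also remains right for cross-reactive probes. The Chen, Price and Zhou cross-reactive lists all cover both sex chromosomes, each flagging roughly a thousand X probes and 150 Y probes on the 450K.

Let the X count and the SNP reference decide which polymorphic list you use. If the reference is recent and the count falls near the expected range, keep the list, even with almost no Y entries. If the reference is old, or the count is zero or only a few dozen, replace or supplement the list with a recent annotation and count again before analyzing the X.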